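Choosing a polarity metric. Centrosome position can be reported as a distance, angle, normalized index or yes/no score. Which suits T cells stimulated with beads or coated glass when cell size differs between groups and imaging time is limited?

Use a normalized index: the distance from the centrosome to the contact site, divided by cell length along that axis. Zero means fully polarized. This corrects for size and needs fewer cells than yes/no scoring.

For beads, take stacks of conjugates lying side by side, with a membrane stain, and score only external beads, since engulfed ones can mimic polarization. Prefer glass for Jurkats, which can readily engulf anti-CD3 beads, and for primary cells if uptake is common. On glass, divide centrosome height by cell height, using z steps of about 0.3 µm. Report raw distance too, because spreading flattens cells and changes the denominator.

Raw distance is better when the question is membrane docking, while angle helps separate reorientation from approach to a bead. Keep percent polarized as a secondary summary, with the cutoff chosen beforehand and a nonactivating control to establish chance levels.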